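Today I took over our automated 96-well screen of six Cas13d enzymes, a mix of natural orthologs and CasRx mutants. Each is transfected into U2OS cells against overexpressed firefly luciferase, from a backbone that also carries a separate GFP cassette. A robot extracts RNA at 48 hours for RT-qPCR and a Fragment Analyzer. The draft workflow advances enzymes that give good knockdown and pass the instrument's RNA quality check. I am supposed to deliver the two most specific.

That quality gate has to go, even as a first filter. Capillary traces mostly show rRNA, just as gels do, and rRNA damage doesn't track transcriptome damage across orthologs. I could discard a fairly clean enzyme like hfCas13d for nicking 28S and advance one like DjCas13d, which can disrupt hundreds of genes behind a normal trace.

The untargeted GFP transcript gives me a better score, and the robot can measure it by RT-qPCR. I'll treat with DNase to remove plasmid and load equal total RNA, since housekeeping messages may be cut too. Every enzyme gets four luciferase-guide wells and four non-targeting wells, with shared spacers on its own direct repeat.

My score is GFP mRNA with the targeting guide divided by GFP mRNA with that enzyme's control guide. Among enzymes with similar knockdown, I'll advance the two nearest one, checking the enzyme-by-guide interaction in a two-way ANOVA.

Few orthologs have been validated this way, so the finalists get triplicate RNA-seq against their own controls.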